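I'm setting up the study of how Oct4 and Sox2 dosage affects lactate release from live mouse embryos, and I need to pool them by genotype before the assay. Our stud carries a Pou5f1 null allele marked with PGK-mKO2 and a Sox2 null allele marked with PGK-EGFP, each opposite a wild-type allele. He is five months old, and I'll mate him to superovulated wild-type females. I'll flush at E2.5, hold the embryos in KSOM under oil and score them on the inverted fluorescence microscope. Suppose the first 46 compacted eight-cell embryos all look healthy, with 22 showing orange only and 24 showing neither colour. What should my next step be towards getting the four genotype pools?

The stud should pass each marked allele to half his offspring, and because Pou5f1 and Sox2 lie on different chromosomes, I expect four roughly equal classes. Orange in 22 of 46 fits nicely. No green in 46 is far beyond bad luck, so either the Sox2 allele or its signal is disappearing somewhere.

The allele starts in the stud, and a record error is possible, although I have no independent reason to doubt his genotype. It then passes through sperm, where complete exclusion seems implausible, and his age is unremarkable. Early death of carriers is also a poor explanation, since they have a wild-type maternal allele and maternal Sox2, and heterozygotes are normally viable.

Once inside the embryo, the cassette must be transcribed. The mothers supply no fluorescent protein, so everything depends on new expression from the paternal copy. Orange shows that this can happen by eight cells, but the same PGK promoter at another locus could start later, run weakly or be silenced. The protein must then accumulate and mature, and its light must pass the filters and exceed the green background. EGFP leaking into the orange channel would hardly explain an empty green channel.

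My expectation is therefore that Sox2 carriers are present but invisible. About half the orange embryos would be double heterozygotes, and half the dark ones Sox2 heterozygotes. Pooling now would blur precisely the dosage comparison I want.

I would withhold these embryos from the lactate assay and culture them individually to blastocysts, rescoring green to find a usable sorting stage. My two checks would be imaging a known EGFP-positive sample with the same settings, and then genotyping each scored embryo by PCR for both null alleles. I am fairly confident that the two colour groups hide four genotypes, but much less sure that another day will reveal them, so pooling waits until colour matches genotype.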